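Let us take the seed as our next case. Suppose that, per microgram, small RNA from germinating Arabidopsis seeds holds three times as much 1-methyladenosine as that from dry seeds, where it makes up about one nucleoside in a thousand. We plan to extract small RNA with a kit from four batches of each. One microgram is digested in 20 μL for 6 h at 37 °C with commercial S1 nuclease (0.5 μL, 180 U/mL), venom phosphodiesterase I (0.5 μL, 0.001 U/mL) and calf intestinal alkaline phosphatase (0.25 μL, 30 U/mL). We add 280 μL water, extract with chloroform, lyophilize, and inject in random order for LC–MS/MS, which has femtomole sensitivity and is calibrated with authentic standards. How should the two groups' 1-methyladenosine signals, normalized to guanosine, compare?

One microgram of RNA contains roughly 3 nmol of nucleosides, so a dry-seed digest should hold about 3 pmol of 1-methyladenosine and a germinating-seed digest about 9 pmol. Even a small injected fraction is well above femtomole sensitivity.

Commercial enzymes can carry nucleosides or RNA, and a constant background would compress the ratio. Reducing threefold to twofold, however, would take about 3 pmol of contaminating 1-methyladenosine, as much as the entire dry-seed sample supplies. That is implausible from 1.25 μL of dilute enzymes and clean water. Such background matters mainly for modifications hundreds of times rarer, and a mock digest would readily show its size.

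Incomplete digestion deserves a calculation too. The stated amounts are 0.09 U of S1, 5 × 10⁻⁷ U of phosphodiesterase and 0.0075 U of phosphatase. On customary unit definitions, six hours gives S1 a rough capacity of tens of micrograms of single-stranded substrate, and the phosphatase is in large excess, while the phosphodiesterase contributes little. Folded RNA is cleaved more slowly, so absolute recovery could fall short, and it is worth confirming that the stocks are really per millilitre and that more enzyme releases no more product. Still, both groups have the same RNA load, and erasing the difference would require threefold poorer recovery relative to guanosine in germinating seeds alone.

Finally, 1-methyladenosine can rearrange to N6-methyladenosine, especially in warm alkali. Loss should be modest near neutral pH at 37 °C, and because it is first order, it removes the same fraction from both groups.

The guanosine-normalized signal should therefore be about three times higher in germinating seeds, provided guanosine content is similar. With one nucleoside in four being guanosine, the calibrated ratios would be roughly 0.4% for dry seeds and 1.2% for germinating seeds.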